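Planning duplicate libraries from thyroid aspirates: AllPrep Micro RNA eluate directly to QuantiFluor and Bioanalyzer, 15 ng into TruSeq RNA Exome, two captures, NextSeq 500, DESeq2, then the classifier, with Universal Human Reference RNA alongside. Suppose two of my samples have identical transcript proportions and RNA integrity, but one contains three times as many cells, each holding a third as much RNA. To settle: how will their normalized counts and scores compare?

Loading a fixed 15 ng removes cell number from the comparison, provided what you measure and sequence really is RNA. What does not cancel is genomic DNA: the sample with three times as many cells starts with three times as much DNA per nanogram of RNA. Residual DNA could register in QuantiFluor and contribute exonic reads, particularly for nearly silent genes. Neither DESeq2 scaling nor the clean reference RNA would correct that.

The amount matters, though. As a rough illustration, take 6 pg of DNA per cell and either 12 or 4 pg of RNA. AllPrep binds DNA on a separate column before RNA purification, so if around 1% escaped, the eluates would contain about 0.5% and 1.5% DNA relative to RNA. That DNA is also a poor substrate for a stranded library preparation designed to fragment and reverse-transcribe RNA, and most of it lies outside the capture targets. Appreciably shifting a score would probably take DNA amounting to tens of percent of the input. That would suggest an overloaded or failed column, which is unlikely with ordinary aspirates.

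The related risk is that DNA inflates the concentration reading, leaving one library short of RNA. At these levels you would lose a fraction of a nanogram, with a negligible effect on complexity, and normalization would absorb any difference in read depth.

I would expect the two samples to give essentially the same normalized counts and classifier scores, differing about as much as your duplicate libraries do. There should be no threefold shift or meaningful bias towards either sample. Low-count genes will be the noisiest, and the binary calls should differ only if the shared score lies very close to the cutoff.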